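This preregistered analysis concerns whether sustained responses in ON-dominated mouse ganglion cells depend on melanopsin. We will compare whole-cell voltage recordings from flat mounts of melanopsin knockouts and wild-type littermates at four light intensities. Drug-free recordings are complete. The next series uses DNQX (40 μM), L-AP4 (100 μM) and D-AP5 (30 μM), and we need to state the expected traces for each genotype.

Under these drugs, either genotype may hyperpolarize modestly throughout illumination and burst afterward, because OFF transmission can partly survive. A remaining response therefore cannot establish melanopsin involvement. Genotypes will be compared after further addition of 1 μM ACET, which blocks GluK1 kainate receptors and should largely eliminate this component. Only then do we predict nearly flat knockout traces. Such leakage is not reported everywhere and may be invisible in population firing, so experimenters must verify it locally by recording voltage during 15-second steps, first without ACET and then with it.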